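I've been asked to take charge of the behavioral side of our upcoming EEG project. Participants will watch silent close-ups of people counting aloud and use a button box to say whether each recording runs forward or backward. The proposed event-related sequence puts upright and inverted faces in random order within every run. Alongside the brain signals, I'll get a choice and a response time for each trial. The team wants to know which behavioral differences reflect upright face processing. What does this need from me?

I need to separate what this sequence can support from what needs a control. Sensitivity is fine, since upright faces lead by roughly half a d′ unit with either mixed or blocked orientations. Mixed presentation also gives a lean toward "forward" for upright faces and slightly slower answers to inverted ones. Those two aren't evident with blocks, so I can't simply list all three as signatures of face processing.

First, I'll add a schedule in which each orientation has its own block. Half the people on it will begin upright and half inverted.

Second, I'll assign people to schedules at random from the same pool, with the same trial counts and exclusion rules. It's tempting to run a short control on colleagues without the cap, but mixing isn't a proven cause. Practice or who is tested could matter, and that shortcut would change both. Everyone gets the same setup.

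Third, I'll use identical recordings in both orientations, split each block evenly between forward and backward, and take button presses after the recording ends.

Fourth, I'll code whether the filmed speaker blinks. Blink-free clips lower sensitivity and attract "forward" answers on either schedule, so I shouldn't expect blocking to remove all bias. They are also the only clips for which the slowing under mixing is clear.

Fifth, I'll work out each person's "forward" rate by condition, calling it H for forward recordings and F for backward ones. Sensitivity is d′ = z(H) − z(F), and criterion is c = −[z(H) + z(F)]/2, with z the inverse cumulative normal. I'll compare d′, c and log response time between orientations, and check each c against zero. Negative values mean a lean toward "forward".

Last, I'll test the schedule-by-orientation interaction. A gap that reliably contracts goes into the report as design-dependent. One that remains goes in as not explained by mixing alone.

I'll ask for both schedules before we fix the protocol.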